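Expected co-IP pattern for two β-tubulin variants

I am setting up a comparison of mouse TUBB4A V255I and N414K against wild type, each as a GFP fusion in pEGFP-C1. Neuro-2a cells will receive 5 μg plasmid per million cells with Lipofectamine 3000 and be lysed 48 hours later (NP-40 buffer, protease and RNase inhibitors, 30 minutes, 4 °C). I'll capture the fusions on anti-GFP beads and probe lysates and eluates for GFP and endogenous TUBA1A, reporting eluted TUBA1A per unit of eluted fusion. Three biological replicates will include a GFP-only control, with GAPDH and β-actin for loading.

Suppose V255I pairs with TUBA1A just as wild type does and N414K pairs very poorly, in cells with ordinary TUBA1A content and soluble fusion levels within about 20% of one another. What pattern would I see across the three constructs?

Your readout measures TUBA1A that stays with each captured fusion through the washes, so I first considered whether protein amounts could imitate a pairing defect. With ordinary TUBA1A content and soluble fusions within about 20%, they can't plausibly explain a severalfold loss, particularly as you divide by eluted GFP. Just quantify the full-length fusion band within the linear range.

TUBA1A could also come down without pairing, on beads or in microtubule fragments. Cold lysis without a stabiliser disassembles most microtubules while preserving heterodimers, and your GFP-only lane reveals bead background. A fusion that couldn't pair at all should therefore look much like that lane.

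You should see similar TUBA1A in all lysates and comparable fusion bands, at roughly 77 kDa, in all three eluates. Wild type and V255I should each bring down a clear TUBA1A band near 50 kDa, while N414K should give a faint one. With the wild-type ratio set to 1, expect V255I near 1 and N414K far below it, approaching background. GAPDH and β-actin should be even in the inputs and largely absent from eluates. That would support impaired heterodimer formation or stability for N414K, without distinguishing a folding defect from a disrupted contact.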